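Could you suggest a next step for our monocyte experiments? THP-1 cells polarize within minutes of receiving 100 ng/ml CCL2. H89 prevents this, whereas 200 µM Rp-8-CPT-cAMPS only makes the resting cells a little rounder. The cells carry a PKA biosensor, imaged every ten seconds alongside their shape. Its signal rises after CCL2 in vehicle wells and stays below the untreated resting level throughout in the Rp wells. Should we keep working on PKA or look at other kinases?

Look at other kinases. The usual worry with this pair of drugs is that Rp-8-CPT-cAMPS competes with cAMP, so a strong stimulus can raise cAMP enough to overcome it. Even a Gi-coupled chemokine receptor can raise cAMP. If PKA were escaping inhibition, I would have you repeat the experiment with three- to fourfold less CCL2 before doubting H89.

Your biosensor has already answered that question. PKA stays suppressed at the full CCL2 dose, in the very cells that go on to polarize. The antagonist is working, and you have no need to weaken the stimulus.

Keep CCL2 at 100 ng/ml and test H89's other targets. ROCK is a sensible first candidate because it controls actomyosin contraction, so compare Y-27632 with vehicle. Score each treatment against its own unstimulated wells, since resting shape can shift. Confirm any hit by knockdown or with an unrelated inhibitor. When you write this up, show the biosensor traces beside the shape data, because they are what makes the negative Rp result convincing.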